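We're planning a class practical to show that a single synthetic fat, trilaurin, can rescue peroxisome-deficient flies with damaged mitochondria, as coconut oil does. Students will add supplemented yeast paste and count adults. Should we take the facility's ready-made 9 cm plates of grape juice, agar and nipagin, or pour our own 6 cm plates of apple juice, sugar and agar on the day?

Your options differ in a background chemical that acts on the system being rescued. Something like that can spoil one treatment while sparing another, since a preparation's own slight toxicity matters more in an animal already under strain.

The facility's nipagin can harm mitochondria, which is probably why it can erase rescue by synthetic fat, though the cause is unconfirmed. Coconut oil works regardless, so your students could conclude that only the natural mixture is active.

Pour your own, and rehearse first to check for this masking in your strain. Make your recipe with and without nipagin, so that nothing else differs. Try plain paste, trilaurin and 5% oil on mutants and healthy larvae, with five plates of 25 per condition, watching for mould. Use the nipagin-free plates in class once trilaurin outperforms plain paste on them.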